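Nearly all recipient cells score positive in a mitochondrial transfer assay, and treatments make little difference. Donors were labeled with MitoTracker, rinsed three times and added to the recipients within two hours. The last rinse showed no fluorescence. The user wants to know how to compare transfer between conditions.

The short gap between labeling and mixing is the clue. Donors release dye long after a clean final rinse, and recipients' mitochondria take it up. Repeat with donors stained the previous day. Follow a PBS rinse with five medium washes, then rest them, still attached, in dye-free medium overnight or preferably for 24 hours. Discard this medium and wash twice more at harvest. The interval is not established for every cell type, so confirm that recipients stay negative in filtered medium conditioned by the rested donors for the full assay duration.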